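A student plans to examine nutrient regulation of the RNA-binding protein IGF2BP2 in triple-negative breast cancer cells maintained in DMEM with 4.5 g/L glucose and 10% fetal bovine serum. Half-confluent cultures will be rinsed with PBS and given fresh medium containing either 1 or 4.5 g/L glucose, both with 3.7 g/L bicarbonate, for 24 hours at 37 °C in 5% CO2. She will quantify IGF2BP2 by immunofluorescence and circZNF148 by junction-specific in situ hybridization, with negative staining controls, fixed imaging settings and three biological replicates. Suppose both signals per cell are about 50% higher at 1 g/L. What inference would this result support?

The detail to notice is that 1 g/L glucose is about 5.5 mM, which is a normal blood concentration and the level in standard low-glucose DMEM. The maintenance medium, at 4.5 g/L, is about 25 mM. The experiment therefore compares physiological glucose with a large excess.

This matters when asking whether the lower concentration could kill cells, making the brighter signals a feature of dying cells. For that to happen, the cultures would have to nearly exhaust their glucose. As a rough estimate, 2 mL of medium in a six-well plate supplies 11 µmol, and half a million glycolytic cancer cells might use 2 to 6 µmol in a day. Several millimolar glucose should remain, and glutamine and serum are still available. Half-confluent cultures given fresh medium for only 24 hours are thus very unlikely to starve, and cell death is not a credible explanation for a 50% rise.

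The comparison is otherwise well matched. Both groups receive the same rinse and medium change, with the same bicarbonate and CO2. The negative controls and fixed imaging settings support a comparison of signal per cell, and the junction-specific probe distinguishes the circle from linear ZNF148 RNA.

Provided the increase is consistent across the three biological replicates, the result supports the inference that IGF2BP2 protein and circZNF148 abundance respond to glucose availability in these cells. Both signals are about 1.5 times as high after 24 hours in physiological glucose as in high glucose. Their parallel rise is compatible with IGF2BP2 stabilizing the circle, but whether one controls the other is a separate question, which she could address next by depleting IGF2BP2.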